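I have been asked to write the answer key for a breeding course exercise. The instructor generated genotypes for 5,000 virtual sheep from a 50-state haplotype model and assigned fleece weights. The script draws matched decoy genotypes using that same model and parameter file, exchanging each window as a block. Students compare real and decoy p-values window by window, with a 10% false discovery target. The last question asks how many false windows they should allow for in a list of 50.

The parameter file that produced the sheep also produces the decoys. That makes these exact hidden Markov model knockoffs, since the model is the true genotype distribution and nothing has been estimated.

With real sequence data I would hesitate. A fitted model, even one with 50 states, may reproduce linkage too weakly. Marginal tests could then give null windows more borrowed signal than their knockoffs receive, which is the likely reason that pairing can exceed its target even for common variants. There I would prefer sequential regression knockoffs and check the generator and score together on simulated traits.

Here there is no gap between model and genotypes. A null window and its decoy have the same relationship to causal variants elsewhere, so they borrow signal equally and either is as likely to win. The usual filter applies as written.

My key will say to allow for about five false windows, from 0.10 × 50. I will add that the guarantee bounds the average false fraction, so an individual list may contain more or fewer.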